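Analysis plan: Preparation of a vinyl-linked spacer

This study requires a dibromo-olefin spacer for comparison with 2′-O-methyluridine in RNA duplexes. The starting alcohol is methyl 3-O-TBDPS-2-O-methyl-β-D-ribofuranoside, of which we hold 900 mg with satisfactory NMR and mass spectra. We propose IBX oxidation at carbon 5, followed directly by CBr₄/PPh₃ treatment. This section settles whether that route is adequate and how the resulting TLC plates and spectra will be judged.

The plates and spectra will reflect how much aldehyde survives to meet the olefination reagent. With unprotected 2′-O-methyluridine or 2′-fluorouridine, most material can become a polar byproduct, possibly through reaction of the aldehyde with uracil, so those substrates need N3 benzoylation first. Our methyl glycoside has no nucleobase, so there is nothing of that kind to protect. We will therefore use the direct route, with an ordinary pilot because the sugar is new to us. A vinyl doublet and a 1:2:1 isotope cluster at the expected mass will identify the product.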